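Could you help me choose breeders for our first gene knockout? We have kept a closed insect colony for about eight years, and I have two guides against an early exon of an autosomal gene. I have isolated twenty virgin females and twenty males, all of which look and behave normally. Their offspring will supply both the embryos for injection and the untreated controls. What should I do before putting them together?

The usual approach is to sequence the guide site and keep animals with clean reads, but that passes any carrier of a deletion covering a primer site. Only its intact chromosome amplifies, and a recessive allele leaves its behavior normal. White-eyed crickets, for example, can harbor a period deletion that mimics a knockout. Whether your colony has anything similar needs testing.

1. Amplify the target exon, a neighboring exon, and an unlinked control from all forty animals. Treat repeated target failure with a working control as a possible homozygous deletion.
2. Map any such gap with further amplicons, and confirm it by sequencing cDNA across it.
3. Even if nothing fails, count target copies in every breeder by quantitative or digital PCR against a single-copy autosomal reference. Validate the assay locally, then keep animals near a ratio of 1 and reject those near 0.5. This is the step that catches carriers.
4. Mate animals with two copies and the correct sequence in single pairs. Recheck offspring copy number and phenotype before pooling families.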